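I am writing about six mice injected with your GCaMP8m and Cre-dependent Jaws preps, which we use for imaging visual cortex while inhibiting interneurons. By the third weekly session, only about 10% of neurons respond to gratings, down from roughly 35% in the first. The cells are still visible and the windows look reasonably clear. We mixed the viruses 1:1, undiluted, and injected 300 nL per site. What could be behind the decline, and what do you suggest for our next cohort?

The likeliest cause is GCaMP8m overexpression. Mixing 1:1 only halves each titer, and expression keeps climbing for weeks, buffering calcium and eventually harming cells that remain perfectly visible. Compare the same cells in sessions one and three: brighter baselines, filled nuclei and slower transients, worst near the injection center, would support this.

Habituation or lower arousal comes next. If cells look healthy and spontaneous transients persist, try novel stimuli and compare trials matched for running and pupil size. Strong disinhibition might also leave cortex persistently bursty, though this varies between preparations and may not apply to yours. Look for new field-wide synchronous events in no-light trials, and shorten and dim the red light if you find them.

For the next cohort, use the titers on your vials to dilute GCaMP8m in sterile PBS to about 1 to 3 × 10¹² vg/mL in the final mix. Set Jaws separately, around 2 to 5 × 10¹², so that you preserve inhibition. Inject 100 to 150 nL per site and image from about week three to six. I would first pilot two GCaMP dilutions in two mice each, withholding red light from one per pair and confirming inhibition in the other.

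If responses still fade, or you need months of imaging, use a transgenic GCaMP line that does not depend on Cre. Meanwhile, your current mice may have usable fields a few hundred microns from the injection centers.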